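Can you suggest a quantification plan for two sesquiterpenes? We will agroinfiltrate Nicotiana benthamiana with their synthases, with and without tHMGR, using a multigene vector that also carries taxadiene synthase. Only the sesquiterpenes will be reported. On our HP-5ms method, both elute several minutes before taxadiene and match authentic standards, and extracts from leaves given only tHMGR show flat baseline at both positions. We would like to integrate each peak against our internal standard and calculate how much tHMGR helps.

The usual approach is to integrate each product peak and compare treatments, and its weakness is that anything else the booster raises at that position gets counted too. This matters for taxadiene in N. benthamiana, where tHMGR increases a host compound that elutes about 0.1 minute earlier on HP-5ms and shares several ions.

Your two products elute minutes away from that pair, and their positions are empty in the tHMGR-only extract. The overlap therefore has no bearing on the numbers you want, and you can use your existing method.

Extract weighed leaf samples with a fixed amount of internal standard. Prepare a calibration curve for each sesquiterpene from its authentic standard, plotting the analyte-to-internal-standard area ratio against concentration. Integrate the sample peaks with consistent settings, convert the ratios to amounts and divide by leaf mass.

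For each product, divide the mean yield with tHMGR by the mean yield without it, using plants as the replicates. Report those two fold changes with their confidence intervals as the effect of tHMGR.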